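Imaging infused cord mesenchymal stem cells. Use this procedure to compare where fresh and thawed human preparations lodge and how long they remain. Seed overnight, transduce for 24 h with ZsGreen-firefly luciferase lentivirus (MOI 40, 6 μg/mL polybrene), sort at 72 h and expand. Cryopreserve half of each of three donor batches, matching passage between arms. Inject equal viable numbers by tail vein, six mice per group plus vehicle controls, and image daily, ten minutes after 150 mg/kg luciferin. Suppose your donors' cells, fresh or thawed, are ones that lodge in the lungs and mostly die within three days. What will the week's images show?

Firefly luciferase needs ATP and oxygen, and its activity disappears within hours of cell death, so your images will follow living cells. Debris taken up by macrophages will not sustain a misleading signal.

One concern is that transduction at MOI 40 with polybrene, followed by sorting and expansion, could change the cells. It can slow proliferation and may affect differentiation. However, lung lodging mostly reflects cells roughly 15–25 μm wide meeting capillaries under 10 μm wide. Labelling would have to make them far smaller or markedly change their short-term survival to alter the picture, and neither is likely. Both arms also share the same labelling history.

Another is that light output is an imperfect cell count. Newly thawed cells may briefly have less ATP, and chest tissue absorbs some of the light. These effects could modestly dim the first thawed reading and hide a few late survivors, but they are unlikely to obscure a fall of tenfold or more. A usual dose of several hundred thousand sorted cells should be readily visible with your luciferin dose and timing.

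Expect a strong signal over both lungs at the first session in both fresh and thawed groups, for all three donors. It should fall substantially over days one and two, be a small fraction of its starting value by day three, and sit at or near vehicle background through the rest of the week. There should be little signal elsewhere and no growing focus in the liver or spleen, while vehicle mice remain at background throughout. Take the first image within a few hours of injection, since waiting until the next day would miss the peak, and express each mouse's later chest signal relative to it. The fresh and thawed curves should look broadly alike, correctly showing lung trapping followed by rapid loss.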